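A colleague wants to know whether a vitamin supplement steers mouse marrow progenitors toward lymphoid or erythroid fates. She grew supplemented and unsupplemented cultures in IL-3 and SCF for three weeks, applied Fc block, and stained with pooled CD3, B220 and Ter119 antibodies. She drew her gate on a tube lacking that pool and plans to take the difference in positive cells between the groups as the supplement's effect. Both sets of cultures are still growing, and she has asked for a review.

That difference cannot yet be read as differentiation. Three-week IL-3 cultures are often rich in mast cells, which take up antibodies nonspecifically even after Fc block. Her fluorescence-minus-one (FMO) tube contains none of the pooled antibodies, so it places the gate beneath this dim staining. A supplement that merely changed mast cell abundance would appear to change lymphoid or erythroid output.

She should restain, adding CD11b and Gr-1 for myeloid cells and a dedicated FcεRIα channel for mast cells. Each group, at each age tested, needs a full stain, an FMO, and an otherwise complete panel in which controls matched for isotype, fluorochrome and concentration stand in for the lineage antibodies.

All three should receive heparin with the Fc block, while a spare isotype tube receives none. A preliminary titration should find the smallest dose that pulls isotype staining toward the FMO and leaves true positives in fresh marrow undimmed.

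The decisive change is to move each group's gate above the dim population in its identically treated isotype tube, perhaps to the 99.5th percentile. She should do so even if she cannot get heparin. The old gate is acceptable only where the two controls agree.

To size the artifact, she should apply the FMO gate to both controls and subtract the FMO's positive percentage from the isotype's. If the excess is not mostly FcεRIα-positive and reduced by heparin, she should examine dead cells, antibody excess and compensation. Fresh marrow positives must still clear the new gate, and other dim channels need their own isotype checks.

She can then compare the corrected positive fractions, reporting lineage-negative cells separately by FcεRIα status. These checks matter because the approach rests on qualitative evidence from one culture system, and neither the dosing rule nor the percentile has been validated.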